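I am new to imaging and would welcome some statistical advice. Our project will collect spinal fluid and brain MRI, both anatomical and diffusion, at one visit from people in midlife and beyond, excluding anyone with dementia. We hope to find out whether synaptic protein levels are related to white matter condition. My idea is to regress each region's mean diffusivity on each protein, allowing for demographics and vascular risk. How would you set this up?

I would run each regression twice, once with ventricular size and once without. For VGF, NPTX2 and GluA4, including it weakens the associations and leaves most nonsignificant, though GluA4 keeps its medial temporal and cerebellar peduncle links. Vascular adjustment and anisotropy cutoffs leave this hidden. The evidence comes from mostly White, highly educated adults, so use the paired fits to check your own population.

1. Extract total ventricular and intracranial volumes from the anatomical scans.
2. Regress the first on the second, and standardize the residuals.
3. Fit your model with and without those residuals, using exactly the same people.
4. Give both protein slopes with confidence intervals and, when the initial association is clear, the fraction lost: 1 − (new slope / initial slope).

If the new interval excludes zero, an association remains after allowing for ventricular size. If it includes zero, call a reduced slope inseparable from ventricular enlargement and a barely changed one imprecise. Whether the lost portion is a measurement artifact or actual neurodegeneration is an open question, so put the two estimates side by side in your paper.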